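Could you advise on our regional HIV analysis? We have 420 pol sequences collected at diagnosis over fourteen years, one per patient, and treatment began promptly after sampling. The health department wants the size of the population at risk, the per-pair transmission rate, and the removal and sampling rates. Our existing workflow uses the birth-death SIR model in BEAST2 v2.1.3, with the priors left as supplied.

I would split the job. Take removal and sampling from BEAST2, which handles them better. For population size N and transmission rate β, add approximate Bayesian computation with a tree-shape kernel, because your workflow risks a roughly fivefold overestimate and tenfold underestimate, respectively.

1. Infer a rooted, bifurcating, time-scaled maximum-likelihood tree.
2. Generate ten trees per candidate parameter set, randomly keeping 420 tips. Ladderize all trees and divide each one's branches by their mean length.
3. Obtain K by adding Δ = 0.35·exp(−d²/2)·(1 + Δleft)(1 + Δright) over between-tree pairs of internal nodes. Here d² is the summed squared difference in child branch lengths. Use zero for tips or mismatched child configurations.
4. Average K(A,B)/√[K(A,A)K(B,B)] to get k.
5. Under uniform priors and symmetric proposals, accept candidates with probability min(1, exp[2(k_new − k_old)/τ]). Continue for 10,000 iterations t, setting τ = 0.01 + 0.01·exp(−0.0025t).

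Experience elsewhere is mixed, so before briefing the department, run both analyses on simulated alignments with your sampling dates and known parameters.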